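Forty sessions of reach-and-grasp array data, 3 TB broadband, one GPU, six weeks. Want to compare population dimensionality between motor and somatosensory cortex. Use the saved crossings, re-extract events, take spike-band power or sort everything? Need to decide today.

Re-extract threshold crossings from the broadband. Multiunit events generally preserve the dominant population structure, while sorting and curating forty sessions could eat your six weeks. The saved crossings are fine for a first look, but thresholds that varied by day or array could masquerade as an area difference.

Drop dead and shorted channels, subtract each array's median, filter at about 250 to 5,000 Hz, and threshold at -4.5 times a robust noise estimate. Remove events that coincide across many channels. Save spike-band power (300 to 1,000 Hz) in the same pass, since it costs little and is the better choice if one array has weak spikes. Time one session today, but expect days for the lot.

Shared background can survive median subtraction and inflate shared variance, so check that session's pairwise coincidences within ±0.5 ms. If many pairs exceed chance (the other channel's rate times 1 ms), apply ZCA whitening across each array's voltages before thresholding, estimating the covariance with spikes excluded. Start at -6 times the whitened noise, and confirm that coincidences fall while rates and waveforms hold.

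Use 20 to 50 ms bins and cross-validated factor analysis, which separates shared variance from channel noise better than PCA. Report the dimensions explaining 95% of shared variance, repeatedly subsampling to match channel counts, trials and, as far as possible, rates. Analyse reach and contact separately, because touch may change the comparison.

Then check that the difference survives thresholds of -3.5 and -5.5 (-5 and -7 if whitened), spike-band power, and sorting four or five representative sessions. That last check matters because pooling more neurons per channel in one area can shift its estimate. Sort more only if it changes the conclusion.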